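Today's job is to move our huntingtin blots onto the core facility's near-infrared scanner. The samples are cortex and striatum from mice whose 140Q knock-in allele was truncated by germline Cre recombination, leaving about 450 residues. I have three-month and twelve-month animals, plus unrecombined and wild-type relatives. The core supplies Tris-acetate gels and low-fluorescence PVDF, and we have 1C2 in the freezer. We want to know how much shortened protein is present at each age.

A rushed scan could have me reporting no protein in mice that make it. The visible product may be only exon 1-sized, and at endogenous levels 1C2 can miss that species despite all its glutamines. PVDF can lose it too. A different detector fixes neither problem, so my essential changes are mEM48 and nitrocellulose.

First, I'll confirm that the allele retains the mEM48 epitope, just after the proline-rich region of human exon 1. I'll also obtain exon 1 transgenic brain with a similar repeat, loading it lightly because its signal will be much stronger.

Next, I'll sonicate the tissue in RIPA with protease inhibitors and run whole lysate on 4-20% Tris-glycine. Every gel gets transgenic, wild-type and unrecombined lanes. I'll leave the stacking region attached during transfer, since aggregates stay there. The young mice are my best source of soluble protein, while older striatum should shift toward aggregates.

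Then I'll titrate mEM48 from 1:50 against positive and wild-type lysates, since stocks differ in strength. I'll detect it with a fluorescent anti-mouse secondary, confirm linearity, and normalize the soluble band to total protein.

I should look near 50 kDa. If I use the core's Tris-acetate gels, that same fragment could sit near 100 kDa, where I might mistake it for the longer predicted product. The transgenic lane will settle its position. My secondary can also see mouse IgG heavy chain at 50 kDa, so the candidate band must be missing from wild type. Recombined mice should keep it and lose full-length mutant protein and the larger fragments. I'll establish the truncation by sequencing, because comigration cannot map an end.

Not every lab gets the same results, and the membrane evidence is thin. Before committing the cohort, I'll try both antibodies on both membranes with one young knock-in lysate.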